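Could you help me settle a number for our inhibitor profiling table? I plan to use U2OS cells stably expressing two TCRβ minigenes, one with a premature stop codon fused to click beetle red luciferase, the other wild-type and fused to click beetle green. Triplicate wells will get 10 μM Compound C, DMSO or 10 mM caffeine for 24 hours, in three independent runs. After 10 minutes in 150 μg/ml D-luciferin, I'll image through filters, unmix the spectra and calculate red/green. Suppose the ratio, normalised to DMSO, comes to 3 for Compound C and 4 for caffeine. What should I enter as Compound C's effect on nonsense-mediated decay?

The premature stop codon makes the red reporter's mRNA a target for nonsense-mediated decay (NMD), while the green reporter escapes it. Inhibiting NMD therefore raises red relative to green, and shared changes in cell number, transcription or translation largely divide out.

Could Compound C shift the ratio by acting on the light output itself? It would have to favour red over green about threefold. The two click beetle enzymes are nearly identical in sequence and use the same luciferin and ATP in the same cells, so enzyme inhibition or a change in substrate supply should affect them similarly. The compound also absorbs mainly in the UV and violet, and 10 μM across a few millimetres of medium will remove almost none of the green light. Neither route is a likely source of a shift this large.

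Enter Compound C as an NMD inhibitor giving a **3-fold increase in the PTC/wild-type reporter ratio over DMSO (10 μM, 24 hours)**, with the standard deviation across your three runs. List 10 mM caffeine alongside it at 4-fold.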